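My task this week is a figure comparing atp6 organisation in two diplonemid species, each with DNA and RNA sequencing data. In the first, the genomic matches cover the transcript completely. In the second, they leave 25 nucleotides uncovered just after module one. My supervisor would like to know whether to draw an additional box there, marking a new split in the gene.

That box needs evidence, because the second species may merely edit a module end heavily enough to break the alignment. Its relative cannot settle this, as editing varies between lineages. I will lay the 25 bases, ungapped and in transcript orientation, against the DNA directly following module one and directly preceding module two. Genomic A may face cDNA G, and genomic C may face cDNA T. If either flank or both together explain the stretch, I will widen the existing boxes. Failing that, I will label it unassigned and search further.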